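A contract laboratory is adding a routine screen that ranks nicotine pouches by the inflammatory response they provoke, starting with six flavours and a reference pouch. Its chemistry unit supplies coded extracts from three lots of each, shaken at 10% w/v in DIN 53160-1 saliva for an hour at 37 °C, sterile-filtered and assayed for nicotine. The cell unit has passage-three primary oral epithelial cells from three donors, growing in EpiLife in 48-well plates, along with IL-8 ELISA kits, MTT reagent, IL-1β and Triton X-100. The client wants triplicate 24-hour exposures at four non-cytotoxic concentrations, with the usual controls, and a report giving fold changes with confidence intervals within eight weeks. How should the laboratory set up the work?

The extraction fluid and the culture medium are poorly matched. DIN 53160-1 saliva contains about 1 mM calcium, whereas standard EpiLife contains 0.06 mM, which helps keep oral keratinocytes undifferentiated. Adding extract at 10% would raise calcium to roughly 0.15 mM, and at 25% to about 0.3 mM, where differentiation can begin. That could alter both baseline IL-8 and responsiveness without any warning from MTT. The size of the effect over 24 hours is uncertain, but an ordinary dilution series would confound calcium with dose. It could also distort the ranking, since milder products tolerated at higher concentrations would bring more saliva with them.

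Other concerns are more manageable. Pouch alkalinity and osmolality should be largely absorbed by dilution in buffered medium. The nicotine assays allow differences in strength to be interpreted, and MTT on the exposed wells should identify low IL-8 caused by cell loss. Donors will probably differ considerably, but testing every extract in every donor keeps comparisons paired. The resulting 252 exposure wells per donor, about eight plates with controls, fit the deadline.

The laboratory should therefore hold saliva at one low fraction in every exposure and control well, provisionally 4%, which keeps calcium near 0.1 mM, making all extract dilutions in blank saliva first. During range-finding in weeks one and two, it should compare that vehicle with plain medium, with and without IL-1β. If the vehicle shifts the response, or the extracts prove too dilute to register, the chemistry unit should re-extract in saliva with calcium reduced to 0.06 mM and document the deviation. Weeks three to six then cover four concentrations retaining at least 80% viability, with vehicle, IL-1β and Triton controls on each plate. The final fortnight goes to analysing log IL-8, accounting for donor and lot, and reporting fold changes over vehicle with 95% confidence intervals.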